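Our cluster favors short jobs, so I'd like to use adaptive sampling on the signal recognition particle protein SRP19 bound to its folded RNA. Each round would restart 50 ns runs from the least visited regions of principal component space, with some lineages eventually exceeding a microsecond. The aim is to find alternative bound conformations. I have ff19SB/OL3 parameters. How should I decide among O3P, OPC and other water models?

Most people would run a pilot in each water and keep whichever discovers new states fastest. That can select for a complex that is falling apart. In ordinary simulations with ff19SB/OL3, polarizable O3P disorganizes some RNA-bound proteins within hundreds of nanoseconds. Long loops and termini go first, and the principal component spread widens. OPC is better for proteins, yet microsecond runs in it disrupt some intricate RNA folds and the protein-RNA interface of the L1 stalk.

Your complex may respond differently, but your restart rule would favor damaged frames because they look new. I would proceed as follows.

1. Use fixed-charge water with matching ions. Given your long lineages and folded RNA, begin with ff14SB/OL3 in SPC/E.
2. Record native protein, interface and RNA tertiary contacts along each entire lineage, across restarts.
3. If you also want OPC, compare it with matched, independent SPC/E lineages.
4. Regard contact loss that recurs, persists and is absent from SPC/E as probable damage, and examine those structures.

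Launch the SPC/E campaign first, and review the contacts before choosing each round's seeds.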